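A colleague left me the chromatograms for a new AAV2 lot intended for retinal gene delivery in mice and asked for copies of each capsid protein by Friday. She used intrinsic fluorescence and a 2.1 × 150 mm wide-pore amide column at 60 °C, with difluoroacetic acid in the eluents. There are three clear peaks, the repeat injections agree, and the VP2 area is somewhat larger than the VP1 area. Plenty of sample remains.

A quick conversion of these areas would declare the lot richer in VP2 than VP1, and that could be backwards. Heating an amide-HILIC column weakens retention until VP1 spills into the VP2 integration window. At 60 °C, I should be prepared for the apparent ratio to be about half what a cool run gives. Visible peaks need not be resolved, and repeat injections simply reproduce the bias.

The step that matters most is to reinject at 25 °C. With 0.1% difluoroacetic acid in both water and acetonitrile, I will load at 85% acetonitrile, then go from 64.5% to 58.5% in 21 minutes at 0.1 mL/min, leaving time for later elution.

I expect the order VP3, VP1, VP2. Any small peak between VP3 and VP1 gets its own integral, because it probably holds modified VP3.

Next I will run the same sample at 45 and 60 °C. VP1 falling as VP2 rises, with their total nearly fixed, would point to overlap. I will keep the temperature that separates them best, provided recovery and carryover are acceptable. This check matters because the support for 25 °C is slim and does not cover anything colder.

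From the chosen run, I will calculate copies as 60 × (Aᵢ/Wᵢ) / Σ(Aⱼ/Wⱼ), with A the peak area and W the protein's tryptophan count. This approximate correction trims AAV2's VP1:VP2 ratio by about a fifth, but it cannot unmix peaks.

Then I will request deconvoluted intact MS, which tells coeluting proteins apart by mass. I will add the extracted ion areas over each protein's proteoforms and scale the total to 60. MS ratios can also shift with temperature, so I will present neither result as absolute.

If Friday arrives with the pair unresolved and no independent check, she gets VP1 and VP2 as one number.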